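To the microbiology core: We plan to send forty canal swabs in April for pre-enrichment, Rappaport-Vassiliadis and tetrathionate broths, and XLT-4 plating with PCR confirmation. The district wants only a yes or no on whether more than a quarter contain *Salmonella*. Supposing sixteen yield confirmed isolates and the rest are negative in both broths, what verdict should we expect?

Thanks for the details. Your negatives would all rest on one kind of step, growth in selective liquid, and methods with a common requirement can fail together. Indeed, both broths sometimes miss waterborne *Salmonella* that grows when the pre-enrichment is plated directly, possibly because the cells are stressed.

For that to mislead the district, however, its decision would have to depend on the negatives. Sixteen confirmed swabs out of forty already make 40%, and any missed positives could only move you further above a quarter.

On those numbers, expect a yes. We will run the ordinary two-broth workflow and report that at least 40% of the swabs contained *Salmonella*.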